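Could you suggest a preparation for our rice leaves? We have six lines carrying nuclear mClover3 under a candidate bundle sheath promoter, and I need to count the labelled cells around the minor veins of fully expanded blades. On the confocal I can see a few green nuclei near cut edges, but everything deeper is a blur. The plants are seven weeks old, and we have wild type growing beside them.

Scrape the blades and fix them for three hours before clearing. With mClover3 you need both, because a brief fixation can leave transparent tissue whose labelled nuclei have gone dark. The requirement is specific to the protein: 1.5 hours serves mTurquoise2, mKOκ and tdTomato, while mNeonGreen survives poorly despite scraping or overnight fixation.

Stroke the wet adaxial surface two or three times with a sharp razor. Cut 5 mm pieces into 4% formaldehyde, fresh from paraformaldehyde, containing 0.1% Silwet L-77. Keep them under vacuum at room temperature throughout, releasing and reapplying it five times initially and then every 15 minutes, even if they sink. Give two one-minute PBS washes. Rock them in ClearSee at room temperature for up to four weeks, changing it every one to three days.

These conditions rest on limited, qualitative evidence, so try one positive leaf first, alongside wild type. Image live scraped, freshly fixed and cleared pieces at matched depth and settings. Count only once shallow nuclei stay bright and the bundle sheath looks undamaged.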